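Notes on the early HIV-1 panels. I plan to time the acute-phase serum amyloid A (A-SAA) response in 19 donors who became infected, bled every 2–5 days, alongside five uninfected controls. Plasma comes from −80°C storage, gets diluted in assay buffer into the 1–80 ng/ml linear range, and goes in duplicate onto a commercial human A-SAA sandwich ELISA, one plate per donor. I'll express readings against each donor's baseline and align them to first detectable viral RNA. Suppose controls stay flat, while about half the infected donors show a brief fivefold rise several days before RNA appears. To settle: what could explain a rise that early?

Baseline A-SAA is roughly 1–5 µg/ml, so a 500-fold dilution gives 2–10 ng/ml and a fivefold rise remains within range. Constitutive C-SAA is roughly ten or more times as abundant, so antibody cross-reactivity deserves thought. However, C-SAA barely responds to inflammation. Even 5% cross-reactivity would add only a steady few µg/ml, shrinking the fold change rather than creating a spike. Flat controls and within-plate baselines also argue against assay drift.

The timing is feasible. Virus doubling roughly daily can spend a week or more below detection, whereas cytokines induce hepatic A-SAA within hours to a day, and levels subside over days. A fivefold rise is small beside the thousandfold maximum, so modest local inflammation could suffice. Bleeds 2–5 days apart could miss some pulses.

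Unrelated infections could cause occasional spikes, but should not cluster just before viraemia. Tissue injury or an infection acquired alongside HIV could contribute in some donors.

The likeliest explanation is a real acute-phase response during the eclipse phase. Early replication in mucosa and draining lymphoid tissue triggers cytokines such as IL-6, IL-1 and TNF, which stimulate the liver before plasma RNA becomes detectable. The true responder fraction may exceed half.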